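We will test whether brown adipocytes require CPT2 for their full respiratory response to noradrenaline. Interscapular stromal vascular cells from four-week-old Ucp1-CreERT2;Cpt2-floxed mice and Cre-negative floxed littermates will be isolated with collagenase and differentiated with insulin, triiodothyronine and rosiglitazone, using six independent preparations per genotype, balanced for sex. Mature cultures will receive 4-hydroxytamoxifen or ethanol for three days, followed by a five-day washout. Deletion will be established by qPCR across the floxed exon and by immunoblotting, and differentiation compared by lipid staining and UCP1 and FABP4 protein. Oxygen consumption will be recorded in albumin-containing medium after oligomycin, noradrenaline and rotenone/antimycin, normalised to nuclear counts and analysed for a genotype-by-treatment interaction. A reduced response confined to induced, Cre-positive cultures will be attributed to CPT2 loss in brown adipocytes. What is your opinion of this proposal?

An inducible Ucp1 driver only works where its promoter is active, so I first need to know whether these cultures will express it. Stromal vascular precursors largely would not, but induction here follows differentiation of interscapular cells with triiodothyronine and rosiglitazone, which should give substantial UCP1 expression. Deleting late also reduces the chance of disturbing adipogenesis. Undifferentiated cells will retain the floxed allele and dilute the apparent deletion, but they should contribute little to the noradrenaline response.

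Next I wonder whether CPT2 could outlast its gene, since mitochondrial proteins can persist in cells that no longer divide. Eight days from the start of induction may not remove everything, but immunoblotting measures this directly. Residual enzyme would mainly weaken the interpretation of an unchanged response.

The respiration assay needs more thought, because in most cells oligomycin-resistant oxygen consumption is treated as background leak. In brown adipocytes, noradrenaline releases fatty acids that both activate UCP1 and fuel oxidation, so stimulation after oligomycin is appropriate. Those fatty acids could also uncouple mitochondria nonspecifically, particularly if blocked oxidation lets them accumulate, but the albumin buffers them. Stored triglyceride supplies the substrate, so added palmitate is unnecessary, and rotenone with antimycin accounts for non-mitochondrial consumption.

Could the induction itself lower respiration? Hydroxytamoxifen can affect mitochondria, but the washout and treated Cre-negative cultures address that, while ethanol-treated Cre-positive cultures cover transgene effects and leaky recombination. Toxicity from activated Cre is not formally excluded, although a short pulse in postmitotic cells makes it a modest concern, and nuclear counts, lipid staining, UCP1 and FABP4 should expose appreciable cell loss or dedifferentiation. Acylcarnitine accumulation might contribute to a defect, but that would still be a consequence of losing CPT2, which is all the proposal claims.

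I would go ahead as planned. With protein loss confirmed and differentiation comparable, I am reasonably confident that the stated interaction carries little risk of being wrongly attributed.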